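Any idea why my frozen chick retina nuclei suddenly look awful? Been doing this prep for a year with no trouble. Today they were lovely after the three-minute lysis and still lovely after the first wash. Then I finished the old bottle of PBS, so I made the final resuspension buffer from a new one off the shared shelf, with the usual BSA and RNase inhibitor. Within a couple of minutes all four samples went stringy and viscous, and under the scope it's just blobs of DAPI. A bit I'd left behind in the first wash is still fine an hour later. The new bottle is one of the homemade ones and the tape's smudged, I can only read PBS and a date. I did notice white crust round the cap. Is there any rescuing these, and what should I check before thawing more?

My bet is that the new bottle is 10x PBS. That's about 1.4 M salt, enough to strip histones from DNA and turn nuclei into stringy goo within minutes. The crust fits a concentrate, and your healthy leftover in the first wash clears the tissue and lysis. A badly made batch or detergent contamination is possible, but much less likely.

Unfortunately, those four samples are beyond rescue. Dilution won't rebuild the nuclei, and DNase would only thin the mess, so don't load them. The leftover may be usable if you count enough nuclei and it has stayed cold with RNase inhibitor. Finish it in trusted buffer straight away, keeping a little back for testing.

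Put a few microlitres of those nuclei into about 50 µl each of the suspect PBS neat, the same diluted one in ten with water, and known good 1x PBS. Look with DAPI after five minutes. If only the neat one ruins them, the bottle is almost certainly a concentrate. If you can't spare nuclei, 1x PBS reads about 15 to 16 mS/cm on a conductivity meter and 10x reads several times higher. Alternatively, a millilitre of 10x weighs roughly 60 mg more than a millilitre of 1x.

If the salt seems normal but the bottle still destroys nuclei, check that its pH is near 7.4 and shake some for lasting foam, which suggests detergent. If all three tubes look fine, remake the complete buffer with fresh BSA and inhibitor, in case something else went in by mistake.

Before thawing more, discard today's resuspension buffer and make it again from sealed, nuclease-free 1x PBS without calcium or magnesium. I wouldn't use the mystery bottle for RNA work even diluted, and I'd flag it so nobody else gets caught. Then take one sample through and check that it holds for 15 minutes in the final buffer before committing the rest. Your protocol itself needs no changes.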